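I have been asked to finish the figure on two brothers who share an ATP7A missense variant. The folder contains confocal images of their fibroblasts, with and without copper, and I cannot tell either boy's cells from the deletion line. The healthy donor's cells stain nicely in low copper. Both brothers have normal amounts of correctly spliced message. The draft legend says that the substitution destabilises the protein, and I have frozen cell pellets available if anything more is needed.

A blank image can come about through loss of ATP7A or through its spreading out, since the native protein is only easy to see when gathered at the Golgi. With normal message, I should suspect spreading first, although that preference rests on few cases. I will lyse the pellets and run a Western blot beside healthy and deleted cells. Normal bands would change the legend to failed Golgi localisation, while weak ones would support instability. More confocal images at these settings cannot separate the two, so the legend must wait.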